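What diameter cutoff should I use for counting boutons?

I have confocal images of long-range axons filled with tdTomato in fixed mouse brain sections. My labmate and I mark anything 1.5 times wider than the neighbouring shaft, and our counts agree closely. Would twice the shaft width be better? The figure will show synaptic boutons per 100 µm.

Your only label is a cytosolic fill, which shows axonal volume. A bulge holding just a mitochondrion can pass either cutoff, while a synapse on a smooth stretch fails both. You and your labmate can therefore agree and share the same bias. Bigger bulges tend to be synaptic more often, but size is no guarantee, and a stricter cutoff can discard real boutons.

Depending on the preparation, anywhere from roughly two thirds to nearly all swellings may be synaptic, and those are not firm limits. Labs get different answers, and whether pathway or technique is responsible remains untested, so check your own material.

Fix your criterion, then relocate some scored axons in volume electron microscopy. Determine the share of marked swellings bearing synapses (p). Search the shafts too, to find the share of all presynaptic sites you detected (s). Multiply your density by p/s and propagate the uncertainty in each.

Without that calibration, label the figure "varicosities per 100 µm" and add a sensitivity range using stated assumptions for both shares.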